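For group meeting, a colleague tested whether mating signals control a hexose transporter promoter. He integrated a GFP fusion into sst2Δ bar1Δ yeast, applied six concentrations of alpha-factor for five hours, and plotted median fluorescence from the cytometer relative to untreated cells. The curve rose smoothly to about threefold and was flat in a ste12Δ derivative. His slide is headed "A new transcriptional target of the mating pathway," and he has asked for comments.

Curves like this arise from two multiplied effects: regulation of the particular promoter and a general rise in reporter protein per cell that accompanies shmooing. The second can reach three- to fourfold in sensitized yeast, enough to explain his whole curve. It too increases with dose and disappears without Ste12, and deleting FAR1 would not remove it.

He should repeat the titration alongside a reporter-free strain and matched strains expressing GFP from the TDH3 and PGK1 promoters, keeping shmoos within his gates. After subtracting treatment-matched autofluorescence, he should divide fluorescence by linear side scatter and recalculate each fold change. The constitutive curves should flatten to about one, and if they do not, scatter is an inadequate correction. Dividing his raw fold change by theirs, with uncertainty from both, provides a cross-check.

Corrected values near one mean no detectable specific regulation, while clear departures deserve an mRNA measurement. For now, the slide should say that fluorescence rose threefold in a Ste12-dependent manner, and that the assay cannot separate promoter regulation from a general increase.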